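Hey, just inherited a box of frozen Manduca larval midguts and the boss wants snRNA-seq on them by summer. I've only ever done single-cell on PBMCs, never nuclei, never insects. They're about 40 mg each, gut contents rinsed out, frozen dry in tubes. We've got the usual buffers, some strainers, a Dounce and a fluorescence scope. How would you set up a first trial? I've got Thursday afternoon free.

I'd use Thursday to compare two lysis times and a detergent-free prep on one midgut and judge them under the scope, leaving the 10x run for later. Your main challenges are gut RNases and proteases, debris, and large, fragile polyploid nuclei. Freezing and thawing alone can free nuclei from fragile digestive tissue, and detergent then damages them, but your midguts may still need it.

1. Make lysis buffer with 10 mM Tris pH 7.4, 10 mM NaCl, 3 mM MgCl2 and 0.1% NP-40. The detergent-free buffer is 5 mM Tris pH 7.5, 75 mM NaCl, 0.5 mM CaCl2, 11 mM MgCl2 and 0.01% BSA. For washing, use PBS with 1% BSA. Add 1 mM DTT and RNase inhibitor (0.5 to 1 U/µL) to all three, plus EDTA-free protease inhibitor to the first two. Chill everything.

2. Cut off a third of the gut on dry ice. Thaw it in 1 mL of detergent-free buffer, mince for one minute and pipette gently for another. Add 4 mL of wash buffer and filter straight away (step 4).

3. Drop the still-frozen remainder into 2 mL of lysis buffer in the Dounce. Give it about ten loose strokes, adding five tight ones only if chunks remain. Split the homogenate, leaving half on ice for three minutes and half for eight. Stop each with 4 mL of wash buffer.

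4. Filter through 70 µm, then 40 µm, checking before and after that you aren't losing the biggest nuclei.

5. Spin at 500 g for five minutes at 4°C, ideally in a swinging bucket. Wash once and resuspend in 200 µL, keeping the supernatants until you've counted.

6. Stain with DAPI and count on a hemocytometer, since gut debris fools automated counters. Look again after an hour on ice.

Choose the gentlest prep that gives free, smooth nuclei, ideally around 1,000 per µL with few clumps. Mixed sizes are expected, as columnar cell nuclei are much larger than stem cell nuclei. Blebs or DNA strings call for less or no detergent or fewer strokes, while attached cytoplasm calls for more lysis. If debris dominates, try an iodixanol cushion next, or sort on DAPI, keeping all ploidy peaks.

Before committing more samples, check RNA from a second gut and your final nuclei. Insect 28S rRNA splits on heating, so one main peak near 18S is normal, and smearing is more informative than RIN. Then run one pilot library, leaving time to sort out the Manduca annotation.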